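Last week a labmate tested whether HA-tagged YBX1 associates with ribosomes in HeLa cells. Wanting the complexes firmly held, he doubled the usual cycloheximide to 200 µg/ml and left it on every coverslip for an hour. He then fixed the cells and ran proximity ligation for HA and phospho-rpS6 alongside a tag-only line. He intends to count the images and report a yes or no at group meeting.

A quick "no" from these images could mistake an association lost during treatment for one that never existed. Heavy, lengthy cycloheximide keeps ribosomes on their messages, yet a partner that needs active translation may leave. With every coverslip treated alike, he cannot tell how much signal he started with. I recommend the following repeat.

1. Most importantly, add a vehicle reference and change the stabilizing treatment to 100 µg/ml cycloheximide for 15 minutes at 37 °C, fixing straight afterward. These two should look similar. Swapping in emetine untested is no remedy, as it can also lower the count.

2. Keep the original hour at 200 µg/ml as a disruption control, and add a separate puromycin arm to dismantle translating ribosomes. A marked drop in both would support dependence on translation.

3. Lyse matching cultures and probe for phosphorylated and total eIF2α. An increased ratio indicates that initiation has probably shut down. Probe YBX1 and phosphorylated and total rpS6 too, because the amount of each epitope influences the count. Extra phospho-rpS6 cannot be relied on to make up for a departed partner.

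4. Express each arm's dots per cell as (arm − tag-only)/(vehicle − tag-only).

5. Adopt the mild treatment only if that value is close to one and the eIF2α ratio matches vehicle. If not, cut the time or concentration, or rely on fixative alone.

6. Run sucrose gradients. YBX1 should travel with polysomes after the mild treatment and move out of them after puromycin.

He should present this as a precaution drawn from one protein, which YBX1 may not follow. It is unsettled whether dose or time matters more, and eIF2α phosphorylation is a warning sign that has not been shown to cause the loss. For now, sparse dots would leave his question open.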